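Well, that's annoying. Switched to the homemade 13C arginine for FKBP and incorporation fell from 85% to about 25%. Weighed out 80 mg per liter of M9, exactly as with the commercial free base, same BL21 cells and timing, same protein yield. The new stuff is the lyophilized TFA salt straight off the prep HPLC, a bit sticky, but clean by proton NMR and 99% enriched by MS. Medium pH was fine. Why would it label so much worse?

You most likely added much less arginine than you think, because the weight includes TFA and water. Arginine is about 174 g/mol, and off an acidic HPLC column it commonly carries two TFAs at 114 each. That makes it only 43% arginine, so your 80 mg supplied about 35 mg, or less given the stickiness. A routine proton spectrum won't reveal TFA, and MS enrichment says nothing about content by weight.

Simple proportion would predict about 37% incorporation, but the dose response in BL21 can be sigmoidal, staying low up to about 40 mg/L and then climbing steeply to a plateau around 80 to 120 mg/L. Halving the dose can therefore cost well over half the labeling. The cells make the rest of their arginine themselves, which explains the normal yield. That threshold may not hold everywhere, so check it with the small cultures below.

First, dissolve the batch as one stock and assay an aliquot by quantitative proton NMR against a known amount of maleic acid in D2O, with a relaxation delay of about 30 seconds. Then dose by volume to match the old 0.46 mM. That corresponds to about 185 mg/L of dry bis-TFA salt, and probably 200 to 250 mg/L of yours. Neutralize the stock, filter it and freeze aliquots, so you never have to weigh the sticky solid again.

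Before committing a liter, run 25 mL cultures with the corrected dose and the commercial material side by side, and compare intact masses. Include one at 120 mg/L of actual arginine, since 80 leaves little margin. If label is scarce, shrink the culture and keep the concentration. If the corrected dose still falls short and your synthesis could have racemized the product, check for D-arginine with Marfey's reagent. It looks identical by ordinary NMR and MS but won't go directly into protein. If you find it, dose by L content.

TFA at around 1 mM is unlikely to bother the cells, especially with the yield unchanged. For easier handling in future, pass the material through a chloride-form anion exchange resin and lyophilize it. Once assayed as the monohydrochloride, about 97 mg/L will match your original recipe.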